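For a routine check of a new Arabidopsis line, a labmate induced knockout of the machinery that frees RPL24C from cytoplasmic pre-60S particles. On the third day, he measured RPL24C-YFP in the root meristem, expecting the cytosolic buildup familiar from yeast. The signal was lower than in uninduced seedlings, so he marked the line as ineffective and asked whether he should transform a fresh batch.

He should keep the line, because a working knockout gives this result. Arabidopsis RPL24C-YFP is strongly cytosolic to begin with, and its combined free and bound signal drops even while more remains on particles.

The better test uses YFP-NOG1-1, a normally nucleolar factor whose release is thought to await RPL24C removal. After checking that control cytosol is nearly dark, he should score background-subtracted cytosolic gain at day three with matched settings. Imaging evidence is limited, so he should confirm RPL24C retention in cytosolic 60S fractions by mass spectrometry.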